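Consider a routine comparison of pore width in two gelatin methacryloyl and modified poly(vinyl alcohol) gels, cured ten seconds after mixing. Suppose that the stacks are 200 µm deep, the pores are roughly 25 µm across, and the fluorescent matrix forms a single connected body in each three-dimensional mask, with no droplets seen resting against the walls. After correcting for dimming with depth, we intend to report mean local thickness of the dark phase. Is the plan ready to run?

The familiar concern is that pores will outgrow the stack, but these stacks are about eight pores deep.

The plan does let every bright object define an edge. Where unrelated objects can pass for edges, they subdivide a space and make it seem narrower. In coarsening gels, droplets of labelled matrix stranded inside pores do this, sometimes in only one formulation, and so imitate a real difference in pore size.

That error requires droplets, either free in the pores or resting against the walls, and here all the matrix is connected and the walls carry none. A bright spot that looks isolated in one slice is a strut joining the network above or below, and is a legitimate boundary.

The plan can run as written. Compute local thickness on the unedited masks, with the same settings for both gels, and report the mean as a volume-weighted pore diameter.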